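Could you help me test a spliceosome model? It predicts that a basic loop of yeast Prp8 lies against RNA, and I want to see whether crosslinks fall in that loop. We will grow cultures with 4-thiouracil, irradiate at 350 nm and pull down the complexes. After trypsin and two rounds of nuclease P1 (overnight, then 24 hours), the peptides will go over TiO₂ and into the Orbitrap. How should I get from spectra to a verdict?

Settle the adduct list before judging the loop. P1 chemistry suggests searching only the monophosphate, +306.0253 Da, yet preparations like yours yield more identifications at +385.9916 Da, chiefly because the nucleotide bears another phosphate. A real loop contact could therefore go unseen.

1. Search with both masses at a 1% false discovery rate.
2. Repeat without the heavier one, since its net benefit is still uncertain.
3. Examine the fragment coverage of the matches gained.

If those matches hold up, include their sites when testing the model. If none do, use the monophosphate results.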